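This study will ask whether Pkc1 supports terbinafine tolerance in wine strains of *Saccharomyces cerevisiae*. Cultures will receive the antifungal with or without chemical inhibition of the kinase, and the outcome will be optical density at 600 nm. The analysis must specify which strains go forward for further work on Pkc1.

Staurosporine will provide the primary comparison. In one clinical *Candida albicans* isolate in YPD, it enhances terbinafine, whereas the more selective cercosporamide does not, despite enhancing fluconazole and fenpropimorph. Because wine yeasts may differ, each plate will pair terbinafine with vehicle and with each inhibitor, at doses that individually spare most growth. Readings will be divided by their antifungal-free controls, and a ratio below the vehicle ratio will indicate enhancement. Since staurosporine inhibits many kinases, attribution will rest on genetics. Strains sensitized by either inhibitor will advance to genetic testing of *PKC1*.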